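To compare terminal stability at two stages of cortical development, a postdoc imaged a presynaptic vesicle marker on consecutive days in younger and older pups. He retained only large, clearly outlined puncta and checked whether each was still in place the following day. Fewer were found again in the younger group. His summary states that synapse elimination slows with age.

The conclusion does not follow, because an empty position need not mean a lost terminal. Immature puncta change place, break apart and join together over minutes, and selecting large ones does not remove that behavior. Since travel diminishes with age, identical elimination rates could yield his pattern. Nobody can read the share due to motion from these images.

The revision should first add time-lapse recordings at both ages, with 30-second spacing for up to 30 minutes. He should track puncta in 3D and compare their displacements with his matching tolerance. For each size class, he should report the proportion moving in a common window, starting from a 0.1 µm/s cutoff checked against jitter. Splits and merges each need their own rate, 100 × events/(puncta × minutes).

The daily images should supply only net density change. He should restore the small puncta, count identical volumes under fixed settings in sessions of comparable clarity and brightness, and compare 100 × (D₂ − D₁)/D₁ between ages by animal, where D is count/volume.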